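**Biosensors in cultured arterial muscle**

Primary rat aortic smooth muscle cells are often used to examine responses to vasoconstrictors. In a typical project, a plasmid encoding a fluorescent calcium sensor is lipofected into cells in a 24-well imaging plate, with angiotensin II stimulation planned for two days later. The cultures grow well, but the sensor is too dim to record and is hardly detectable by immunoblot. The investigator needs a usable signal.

Inhibit TBK1 and IKKε from the moment of lipofection until about 24 hours afterward, replacing the inhibitor at any intervening medium change. These kinases relay the detection of cytosolic DNA to an interferon response that appears to restrict plasmid expression. Improving delivery alone does not remove that restriction.

Plate 15,000 cells/cm² in complete growth medium. The next day, prepare Lipofectamine 3000 complexes with 100–200 ng DNA per well. Add either MRT67307 or BX795 at 2–5 µM, followed at once by the complexes, and leave both on overnight. Wash into inhibitor-free medium at 24 hours and record at 48, since expression outlasts the drug. Endothelial cells need different handling: they require 5 µM MRT67307, with complexes removed and drug renewed at 4 hours.

Evidence is sparse, and each new species or isolate needs titration. Test zero to 5 µM at 100 and 200 ng, judging by immunoblot, positive-cell counts and cell health. Select the lowest adequate doses, treat vector controls identically, and confirm a normal agonist response. Work on inflammation, autophagy or metabolism requires verified recovery or another method.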